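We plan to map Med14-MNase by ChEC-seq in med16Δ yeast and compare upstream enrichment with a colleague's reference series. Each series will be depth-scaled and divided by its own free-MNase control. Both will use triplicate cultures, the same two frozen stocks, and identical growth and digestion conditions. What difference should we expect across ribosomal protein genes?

Two series with separate denominators can diverge simply because one denominator shifts. In zebrafish editing, for example, suppressing faulty edits raises the percentage that are exact without detectably yielding more of them. The ChEC-seq version arises when a mutation changes free MNase's expression and cutting, creating an apparent binding difference from wild type.

For that, the series must differ in genotype. Yours come from the same fusion and control stocks, so both carry the deletion, and whatever it does to free MNase applies equally.

Expect log2 differences centered near zero, with ordinary culture-to-culture scatter. Divide each series by its own control, average concordant replicates, and compare the gene set as you intended.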